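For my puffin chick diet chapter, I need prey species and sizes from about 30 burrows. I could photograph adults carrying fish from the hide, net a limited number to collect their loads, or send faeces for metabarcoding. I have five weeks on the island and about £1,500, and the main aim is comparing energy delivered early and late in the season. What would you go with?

I'd use photographs, backed by a little netting. Photos give prey type, number and approximate length against the bill. Shoot bursts and measure the frame with the fish most square to the camera, since angled fish look short. Skip metabarcoding, which gives neither sizes nor reliable amounts.

Watch the same burrows in two ten-day blocks, early and late, matching times of day and including dawn. Count every delivery, since feeding rate can change as much as load size, and record chick ages.

With the necessary permits, net about 20 loads per block away from those burrows. Measure and weigh the fish fresh for length to mass conversions, then freeze them. Spend the money on bomb calorimetry of the main prey by size and period, or use published energy densities if you lack a freezer.

Then compare kilojoules per chick per day, with burrow as the replicate.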